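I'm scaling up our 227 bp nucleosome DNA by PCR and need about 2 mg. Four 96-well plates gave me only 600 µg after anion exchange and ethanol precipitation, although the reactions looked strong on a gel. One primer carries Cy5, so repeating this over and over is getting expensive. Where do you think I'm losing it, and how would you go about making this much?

You may be losing less than you think. Four plates of 100 µL reactions at a typical 20 to 40 µg/mL make only 0.8 to 1.5 mg, and 50 µL reactions make half that. Even modest yields look strong on a gel. Primer also sets a ceiling, with 0.2 µM allowing only about 30 µg/mL.

To find out, assay crude PCR with a dsDNA dye, or run dilutions against your purified product. Compare equivalent amounts of flowthrough, eluate, ethanol supernatant and redissolved pellet by Cy5 fluorescence on a gel. Little product with lots of free primer means inefficient PCR, while little of either means you need more primer.

If the loss comes later, suspect the column first. Product in the flowthrough means overloading or excess salt, so split or dilute the load. If it never emerges, elute with 1 to 2 M NaCl, adding 10 to 20% ethanol if the resin allows, since Cy5 is sticky. Dilute fractions can also precipitate poorly, so use 2.5 volumes of ethanol, chill overnight, spin at 15,000 g for 30 minutes and rinse the tube walls when redissolving. A 30 kDa concentrator avoids that step.

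Before scaling up, optimize one strip with Taq, starting from 100 µL reactions with 0.5 µM of each primer, 0.25 mM of each dNTP, 2.5 mM MgCl2, 10 ng of plasmid and 30 cycles. Vary magnesium and polymerase, and choose the condition that uses up most of the Cy5 primer cleanly. At 40 µg/mL and 70% recovery, 2 mg takes about eight plates and 40 nmol of each primer. Keep all side fractions until you've counted the yield.

The biggest saving is to make most of it unlabeled, because 5 to 10% Cy5 DNA is plenty for most gel assays. If you need full labeling regularly, cut the bulk DNA from a tandem-repeat plasmid and ligate on a short Cy5 duplex through a nonpalindromic overhang.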